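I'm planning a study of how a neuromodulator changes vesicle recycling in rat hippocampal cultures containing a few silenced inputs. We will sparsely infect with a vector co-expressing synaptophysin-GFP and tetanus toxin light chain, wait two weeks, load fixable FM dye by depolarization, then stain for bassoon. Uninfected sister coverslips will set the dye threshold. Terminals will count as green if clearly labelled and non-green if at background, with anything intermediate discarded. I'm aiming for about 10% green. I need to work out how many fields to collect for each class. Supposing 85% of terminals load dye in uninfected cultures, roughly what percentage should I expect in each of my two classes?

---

What happens in a green terminal? The light chain cleaves synaptobrevin, so depolarization triggers almost no fusion and little dye uptake. Two weeks is ample. Will these terminals vanish from the count? I expect not, since silenced terminals persist and retain bassoon. A few will score positive through background or overlap with an active neighbour.

Can the toxin reach uninfected neurons? The light chain lacks the heavy chain needed for entry, so I dismiss meaningful spread. Could altered network activity lower loading elsewhere? Few inputs are silenced, and direct depolarization bypasses the network, so that effect should be small.

Does non-green mean toxin-free, though? Here I hesitate. Seeing GFP takes many molecules in one bouton. The toxin is an enzyme, and very little can silence an axon over two weeks. A weakly expressing neuron could therefore have blocked terminals with GFP at background. Does discarding intermediates remove them? It removes dim terminals, but invisible ones still land in the non-green class through their bassoon stain. The sister coverslips set the dye threshold without identifying them.

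How large could that effect be? Among 100 terminals, suppose ten are green and ten more are invisibly silenced. Then about 76% of the non-green class loads. With thirty invisibly silenced, about 57% loads. Sparse infection helps, but 10% green measures only visible expression. I am fairly confident of the direction and unsure of the size.

I would expect about 0 to 5% loading in green terminals and budget for roughly 70% in non-green terminals, treating 85% as the ceiling. That 70% is a planning guess. Before fixing field numbers, compare non-green loading on one infected coverslip with its uninfected sister. The green class will still set the total, needing about nine times as many fields for equal terminal counts.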